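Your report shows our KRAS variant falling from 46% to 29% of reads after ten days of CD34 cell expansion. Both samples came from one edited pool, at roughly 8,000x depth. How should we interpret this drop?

The drop far exceeds read-sampling noise, assuming adequate DNA input, but doesn't yet show that the variant is harmful. If edits are heterozygous, carriers fell from about 92% to 58% of cells. I'd consider these causes in order:

1. Editing stress let unedited cells outgrow edited ones. A matched silent edit would fall too.
2. Leftover donor template inflated the first measurement. Re-amplify both samples with primers outside the homology arms.
3. The variant slows expansion or promotes differentiation in this medium. It would then fall while the silent edit held steady.

Repeat with that silent control in three donors, sampling on days 3, 7, 10 and 14 with at least 100 ng DNA per PCR. Include an arm with only SCF and FLT3L, since rich medium can hide a KRAS advantage. IL-3 can even reverse it in iPSC-derived progenitors. That may not hold for your cells or variant, so if you use IL-3, run that arm with and without it.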